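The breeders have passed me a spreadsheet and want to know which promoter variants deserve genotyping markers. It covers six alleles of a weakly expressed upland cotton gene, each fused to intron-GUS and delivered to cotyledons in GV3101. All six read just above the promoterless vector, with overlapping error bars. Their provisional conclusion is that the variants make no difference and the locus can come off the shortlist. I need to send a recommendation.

I cannot discard a locus on readings this near the floor. Even a severalfold difference between alleles could be buried in background noise, and GV3101 probably leaves most of the available signal unused.

My first move is to remake the panel in LBA4404. For this tissue, a reasonable expectation is an order of magnitude above GV3101 and about fourfold above EHA105. Those ratios rest on little evidence, so I will check one allele in the old and new strains together.

After choosing a harvest day that separates weak activity from background in healthy tissue, I need at least three seedlings per allele. Pieces of one cotyledon count only as technical repeats. Net activity will be 4-MU per minute per milligram of protein, less the promoterless LBA4404 value.

The extra sensitivity brings extra wound signaling, which Silwet L-77 would aggravate. Any allele difference involving a defense motif therefore gets a second test in EHA105 with 0.01% Tween 20. For now, I will tell the breeders to keep the locus and postpone marker design.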